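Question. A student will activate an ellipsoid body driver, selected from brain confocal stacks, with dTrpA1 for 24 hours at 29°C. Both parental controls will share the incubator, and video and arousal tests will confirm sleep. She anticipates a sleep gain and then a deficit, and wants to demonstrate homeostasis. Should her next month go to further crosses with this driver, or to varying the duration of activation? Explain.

Model answer. Warmth itself alters sleep, but the parental controls experience the same shift and account for that.

The weaker point is that a single marker decides which cells are manipulated, and it was inspected in only one tissue. Unrelated populations often share markers, so whatever the extras do is ascribed to the intended cells. A mouse reporter used to count innate lymphoid cells, for instance, also marks T cells, which can outnumber them in the final tally.

Her driver may likewise include ventral nerve cord neurons. Longer heating would stimulate those for longer too, so even a deficit that grew with duration could falsely suggest discharged sleep pressure.

She should do the crosses. The gain and the deficit can depend on different cells in one driver, the deficit probably on cord neurons, although this has been shown for only one line. She should add tsh-Gal80 to repress Gal4 in the cord, and check with GFP that the brain target is spared. Running all genotypes together, she should subtract baseline and control changes for activation and recovery separately, and test whether Gal80 alters each. If both effects persist, homeostasis is possible but unproven. If the deficit alone disappears, with the gain undiminished, she should not call it a rebound.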